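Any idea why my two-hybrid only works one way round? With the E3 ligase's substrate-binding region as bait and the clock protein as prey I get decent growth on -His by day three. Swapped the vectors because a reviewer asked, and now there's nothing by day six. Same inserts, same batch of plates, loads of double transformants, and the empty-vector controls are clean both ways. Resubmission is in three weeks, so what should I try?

My best bet is that the clock protein makes a poor bait. One-way interactions are common in two-hybrid, and a failed swap doesn't overturn your result.

Many clock proteins repress transcription, so tethering yours to the promoter may silence the reporter, which clean empty-vector controls wouldn't reveal. Fuse it to the DNA-binding domain with an activation domain also attached, and compare with the same construct lacking the clock protein. Much weaker activation despite similar expression indicates repression, and removing the repressive region may help. Otherwise, one new fusion may be poorly expressed, or its binding surface obstructed. These call for a shorter fragment or moving the Gal4 domain to the other terminus, respectively.

This week, sequence the new junctions, blot both fusions and test the clock bait against a known partner. If that pair works, suspect the E3 prey or the geometry. Spot dilutions beside the original pair, omitting any 3-AT, since your controls may stay clean without it.

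Start a co-IP or pull-down now too, because independent evidence should satisfy the reviewer better than the swap. Use the substrate-binding region to avoid degrading the clock protein, and include phosphatase inhibitors in case binding needs phosphorylation. Report both orientations, ideally with a binding-site mutant that abolishes growth in the working one, and give any recloning ten days at most.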